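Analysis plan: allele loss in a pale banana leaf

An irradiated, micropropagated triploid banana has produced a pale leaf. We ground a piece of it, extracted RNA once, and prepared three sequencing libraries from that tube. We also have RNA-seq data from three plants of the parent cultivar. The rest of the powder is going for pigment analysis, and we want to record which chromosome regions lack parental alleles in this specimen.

A large deletion removes alleles across neighboring genes, but only in the cell lineages that carry it. When replicates are different plantlets or organs, they can contain different lineages, and requiring agreement can erase a real event. Each must then be compared with the parent separately.

Our three libraries come from one tube of RNA, so they represent exactly the same cells. Their disagreements are technical, and we will use ordinary pooling with a concordance check.

1. We will select sites that are heterozygous in all three parental plants, with depth above 10 and more than five reads per allele.

2. We will confirm that the leaf libraries agree within sampling error, investigate any outlier as a preparation or labeling fault, and sum their allele counts.

3. We will plot allele fractions at well-covered sites along each chromosome, inspecting both broad windows and short runs of consecutive genes. Comparisons among the parental plants will set the background. A region must be supported by every library with adequate coverage.

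4. Within each region, we will restore sites removed by SNP-cluster filters. Loss of one copy should leave fewer heterozygous sites and move their fractions from 1/3 or 2/3 toward 1/2.

5. We will accept reproducible partial loss. If a proportion f of cells carries a deletion, an allele unique to that copy has an expected fraction of (1−f)/(3−f), approximately so in RNA. Because f is identical across these libraries, pooling does not dilute the signal.

6. We will sequence two sites per region in DNA from the powder and the parent to exclude allele-specific expression, then confirm copy number by digital PCR.

The report will describe this specimen only. Boundaries will be approximate, unexpressed or homozygous regions will be missed, and finding a deletion will not establish why the leaf is pale.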